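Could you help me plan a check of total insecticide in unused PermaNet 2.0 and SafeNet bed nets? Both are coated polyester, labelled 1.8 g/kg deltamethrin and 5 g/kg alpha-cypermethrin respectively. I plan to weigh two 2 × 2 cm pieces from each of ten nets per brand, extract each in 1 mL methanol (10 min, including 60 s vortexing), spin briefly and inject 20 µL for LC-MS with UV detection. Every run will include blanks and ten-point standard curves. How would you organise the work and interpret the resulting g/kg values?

Both nets are coated, which determines whether ten minutes in 1 mL of methanol is enough. Insecticide incorporated into polyethylene would need much harsher extraction, but yours sits in a thin, accessible surface layer. Assuming roughly 15 mg per piece, expect about 27 µg of deltamethrin or 75 µg of alpha-cypermethrin. A millilitre of methanol dissolves milligrams of either, so with the pieces submerged and vortexed, too little should remain behind to change your assessment.

Code the 40 pieces, taking each net's pair from different panels, and run them in random order with both brands in each batch. Standards spanning about 5 to 150 µg/mL will suit UV quantification, with MS confirming identity. Multiply µg/mL by the 1 mL volume and divide by the piece's mass in mg to obtain g/kg.

Average each pair, then report each brand's mean and confidence interval with n = 10. Read these as total content against the usual ±25% limits: 1.35 to 2.25 g/kg for PermaNet and 3.75 to 6.25 g/kg for SafeNet.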